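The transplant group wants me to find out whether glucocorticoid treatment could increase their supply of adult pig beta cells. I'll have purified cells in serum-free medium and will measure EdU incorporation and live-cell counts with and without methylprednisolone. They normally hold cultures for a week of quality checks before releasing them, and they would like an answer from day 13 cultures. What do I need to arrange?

If I simply treated the released cultures and saw nothing, I might tell the group that the steroid doesn't work on pig cells when I had only started too late. Purified adult rat beta cells lose their proliferative response to methylprednisolone by day 6, and nine days of exposure doesn't bring it back. They stay viable, so passing a quality check wouldn't reassure me. That is established on 804G matrix in serum-free Ham's F10 with IBMX. Whether pig cells do the same is an open question, and my design has to allow for it.

The main thing is to get some cells on the day they are plated. In rat cultures, starting by day 3 raises DNA synthesis, and continuous dosing from day 1 keeps it up for two weeks.

1. I'll split one preparation, count live cells on day 1, and immediately start 1 µM methylprednisolone and vehicle in the early wells.
2. I'll renew medium and additions every 72 hours.
3. For the supply question, I'll carry one early set to day 13, give 10 µM EdU on days 10–13, and count live cells in parallel wells. Rat cells expand about 1.5-fold by then, so my counts need to resolve a modest change.
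4. To test the holding week, I'll treat one set on days 1–7 and another on days 7–13. Each gets EdU for its last 72 hours and its own vehicle wells of the same age.
5. I'll run rat cells dosed from day 1 alongside, to confirm that the steroid stock and detection work.

If neither pig set responds, I'll go through the cells, dose and staining before concluding anything. If both respond similarly, the holding week is acceptable for DNA synthesis with this steroid. A weaker or absent late response won't tell me the mechanism, but it will settle the schedule: I'll ask the group to dose from day 1 and run their checks during treatment.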